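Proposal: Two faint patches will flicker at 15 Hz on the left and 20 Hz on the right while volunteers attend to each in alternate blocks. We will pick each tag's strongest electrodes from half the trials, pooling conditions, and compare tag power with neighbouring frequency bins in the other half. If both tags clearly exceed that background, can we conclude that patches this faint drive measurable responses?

Review: Sampling only the top of a spatial pattern can mislead, because a manipulation may reshape the pattern and leave the top alone. Here the maxima should be contralateral, whereas attention may alter the response ipsilaterally. These electrodes could thus understate the difference between blocks.

That may well happen, but it harms only a claim about attention. Yours is that a response exists, and no additional change elsewhere on the scalp could undo a clear response at the chosen sites.

The conclusion would be sound. Use the strongest electrodes as proposed, test each tag against its neighbouring bins in the held-out trials, and report that both patches drive measurable responses during this task.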